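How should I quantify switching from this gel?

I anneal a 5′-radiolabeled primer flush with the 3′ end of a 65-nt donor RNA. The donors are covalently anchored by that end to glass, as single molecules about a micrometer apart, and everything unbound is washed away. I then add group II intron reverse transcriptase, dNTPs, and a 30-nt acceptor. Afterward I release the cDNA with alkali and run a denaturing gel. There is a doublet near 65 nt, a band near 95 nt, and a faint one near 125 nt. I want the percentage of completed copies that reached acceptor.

Use the ordinary ratio of band intensities, counting the longer products as switches to acceptor.

Length becomes misleading when donors and primer mix freely in solution. There, the enzyme can jump to the end or interior of another donor, even a blocked one, and spare primer can apparently initiate at template ends. Those products can overlap the expected band, which then needs sequencing to establish its acceptor share. Your donors, however, are fixed about a micrometer apart on washed glass. Each reaches only a few tens of nanometers, so a growing cDNA cannot meet a second donor, and the wash has removed free primer. The new template available to it is the acceptor.

1. Image the gel within the detector's linear range, making sure that none of the bands you will measure is saturated. Subtract local background consistently.
2. Draw one box around the doublet near 65 nt and call its intensity U. The upper member is expected from non-templated additions, so it belongs with the completed, unswitched copies.
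3. Leave out unextended primer and incomplete donor copies, since your question concerns molecules that finished the donor.
4. Add up everything above the doublet and call it S. Include the 125-nt band, which fits two successive acceptor copies. Each of those molecules counts once as having reached acceptor.
5. Use the intensities without correcting for length, because every cDNA has a single labeled end.
6. Calculate percent switched = 100 × S / (U + S).
7. Repeat with independent reactions and report the mean and spread. Include the routine no-acceptor lane, which shows where the unswitched doublet ends and helps you place the boxes.

Give the acceptor concentration and incubation time with your result, and state that the denominator is completed donor copies.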